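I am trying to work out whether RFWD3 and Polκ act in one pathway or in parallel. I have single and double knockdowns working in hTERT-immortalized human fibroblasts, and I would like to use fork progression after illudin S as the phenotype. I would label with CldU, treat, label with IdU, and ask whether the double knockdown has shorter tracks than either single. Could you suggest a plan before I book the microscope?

Settle the timing of IdU before comparing knockdowns. In an SV40-transformed human fibroblast line, the PCNA-K164R tolerance defect is faint straight after illudin S, but gives significant shortening 3 h after washout, when wild type shows none of significance. The delayed label reveals Polκ and RFWD3 depletion there too. If your cells have a similar lag, immediate labeling could leave singles and double all looking nearly normal, and you might mistake that likeness for a shared pathway.

1. **Pilot the timing.** Your line may behave differently. Test nontargeting and Polκ siRNA, each with drug and vehicle, at waits of 0 and 3 h.

2. **Label the cells.** Give 25 µM CldU for 30 min, wash, and add 50 ng/ml illudin S for 1 h. Wash again, allow the assigned wait in drug-free medium, and give 250 µM IdU for 30 min. Then spread and stain.

3. **Measure each color separately.** The delayed schedule leaves 4 h unlabeled, so the tracks need not adjoin. Divide median IdU length by median CldU length, then divide the drug ratio by its vehicle ratio.

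4. **Choose the schedule.** Omit the wait only if drug-dependent shortening distinguishes Polκ depletion from the control clearly and equally at both times. Even then, repeat any normal-looking knockdown with the wait. In all other cases keep it. If Polκ depletion shows nothing at either time, check the knockdown and dose before trusting any negative.

5. **Run all four conditions together.** Equalize total siRNA, confirm depletion by blot and repeat with independent transfections.

6. **Compare the defects.** A double no worse than the stronger single is consistent with one pathway, provided tracks could still get shorter. A worse double suggests separate contributions, though partial knockdowns within one pathway can also add up.

Book the pilot first, and plan the main experiment around the 3 h wait unless the pilot clearly shows you can do without it.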